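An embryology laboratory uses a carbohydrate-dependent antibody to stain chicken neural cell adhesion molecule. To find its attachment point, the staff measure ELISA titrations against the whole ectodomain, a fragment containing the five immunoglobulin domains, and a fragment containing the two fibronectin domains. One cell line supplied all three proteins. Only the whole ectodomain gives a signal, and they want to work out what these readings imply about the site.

Excluding the domains inside negative fragments would confuse undetected with absent. Roughly, signal sums, over sites, the chance of carrying a suitable glycan multiplied by its accessibility. Either factor might change with construct boundaries, even within one host, although the mechanism is unproven.

A negative parent therefore sets no ceiling on its domains, so test all seven. Likewise, a positive domain's terms need not carry over to the whole protein. Remove each of its N-glycan sites, complex ones included, then confirm losses with single and combined knockouts in the whole ectodomain.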